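A readout that needs two things to go right can't tell me which one failed. In today's reading, fungal cell fusion is scored by colonies bearing both parents' markers. Certain mutants fuse perfectly well but yield few colonies, probably because the products stall or die, and so they look unable to fuse.

Then there are yeast that mend a broken reporter gene correctly but won't grow on the medium that tests for it. The reason is unknown, and the plates undercount that kind of repair. Both methods tack growth onto the real question.

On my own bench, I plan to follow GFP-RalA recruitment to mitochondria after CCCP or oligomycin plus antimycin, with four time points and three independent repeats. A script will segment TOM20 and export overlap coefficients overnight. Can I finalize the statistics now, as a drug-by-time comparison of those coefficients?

My script tacks on pixel sharing in the way those assays tack on growth. Ral tends to make rings after oligomycin plus antimycin, but puncta beside mitochondria after CCCP. The script would shortchange CCCP, and I'd report a difference in shape as weaker recruitment. At least my missing signal is visible, so I need no second assay.

Before fixing the statistics, I'll run line profiles for each drug and time. If any peaks are offset, every condition gets a proximity index, with its window chosen on pilot controls and then frozen. I'll check perinuclear crowding against randomly repositioned puncta, and run the drug-by-time comparison on each repeat's mean proximity.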